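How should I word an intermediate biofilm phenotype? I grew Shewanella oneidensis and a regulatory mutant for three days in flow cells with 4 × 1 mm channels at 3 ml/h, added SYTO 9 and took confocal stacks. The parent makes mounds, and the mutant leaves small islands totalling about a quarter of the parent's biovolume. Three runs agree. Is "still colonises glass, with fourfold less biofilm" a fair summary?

Repeat the experiment with an identical faster flush of every channel before imaging, and hold off on "colonises". Your flow exerts only about 1 mPa at the wall, so unattached cells can stay put, and SYTO 9 stains them alive or dead. They could supply much of the mutant's signal in every replicate, hiding a more severe defect.

No universal flush setting exists. In spare parent channels, increase the flow in steps until drifting cells vanish and biomass plateaus without mounds tearing off. Apply that rate and duration to all channels with complete medium at growth temperature, recording ml/h and minutes. Photograph the same fields by transmitted light before and afterwards. The evidence for this bias is qualitative, so those pairs are your own check on its size.

Then return to 3 ml/h, stain with SYTO 9 plus propidium iodide, and measure what remains, noting damaged cells and filaments. Viable islands that stay support "reduced biofilm formation", provided the mutant grows planktonically and complementation restores flush-resistant biofilm. For now, you have residual aggregates of untested attachment.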